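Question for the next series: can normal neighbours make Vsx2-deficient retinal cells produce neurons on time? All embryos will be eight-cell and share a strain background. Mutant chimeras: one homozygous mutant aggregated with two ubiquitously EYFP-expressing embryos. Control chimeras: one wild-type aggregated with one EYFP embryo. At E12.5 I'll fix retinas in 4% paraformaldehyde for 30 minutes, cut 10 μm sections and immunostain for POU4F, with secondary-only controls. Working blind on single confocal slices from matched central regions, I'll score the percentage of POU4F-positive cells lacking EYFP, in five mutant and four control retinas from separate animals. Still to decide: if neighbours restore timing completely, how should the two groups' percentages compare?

The percentage of POU4F-positive cells lacking EYFP depends both on how readily unlabelled cells differentiate and on how many are present. Comparing it directly assumes that both groups contain the same share of unlabelled cells, and yours will not. The mutant supplies one of three embryos, whereas the unlabelled wild type supplies one of two. With identical differentiation, you would expect roughly 33% in mutant chimeras and 50% in controls, so complete rescue would look like a one-third deficit.

Those starting ratios are also unreliable guides to the retina. Contribution varies widely between chimeras and between patches, and Vsx2-deficient progenitors proliferate poorly. Neighbours could restore the timing of neurogenesis without restoring proliferation, pushing the mutant share below a third. These effects could be as large as the one you want to detect, so a fixed correction for embryo number will not suffice.

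With complete rescue, expect the mutant percentage to be lower, nominally about 33% versus 50% and possibly lower still. To test timing, add a nuclear counterstain and count all EYFP-negative and EYFP-positive retinal cells in the same fields. Calculate the POU4F-positive fraction within each population, then divide the unlabelled fraction by the labelled one for each retina. Complete rescue predicts a ratio near one, matching controls, whereas a persistent delay predicts a much lower ratio despite mutant cells being present. Aggregating the controls at 1:2 would also help, but you would still need that local denominator.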